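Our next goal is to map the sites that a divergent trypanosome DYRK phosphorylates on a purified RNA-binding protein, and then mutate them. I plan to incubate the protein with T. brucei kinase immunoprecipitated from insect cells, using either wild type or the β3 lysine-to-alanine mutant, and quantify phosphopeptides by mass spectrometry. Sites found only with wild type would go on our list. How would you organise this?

Settle the control before booking the spectrometer, because your filter discards every site that the mutant preparation also phosphorylates. There is a divergent T. brucei DYRK whose lysine mutant remains roughly half active on a generic substrate, although it behaves like a knockout when expressed in parasites. Its activity on native substrates is unknown, but anything similar on your protein could remove real sites from the list.

First, incubate the RNA-binding protein with wild type, mutant or a mock immunoprecipitate and measure total phosphate incorporation. Adjust the kinases to equal blot intensity, use the ATP level planned for mapping, and sample while incorporation is linear.

If wild type is strong and the mutant is close to mock, proceed with that pair. If the mutant gives substantial signal, repeat with a new batch plus catalytic-aspartate and activation-loop mutants. Purify more stringently if every version stays high.

Submit wild type, mock and a well-expressed mutant with near-background activity for mapping, and mutate the sites reproducibly enriched over both controls.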